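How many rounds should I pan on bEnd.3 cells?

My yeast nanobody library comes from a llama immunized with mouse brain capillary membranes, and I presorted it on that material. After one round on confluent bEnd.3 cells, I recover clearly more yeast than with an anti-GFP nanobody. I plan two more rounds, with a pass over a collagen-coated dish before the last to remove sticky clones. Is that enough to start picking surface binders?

**Best answer:** Subtract on decellularized bEnd.3 matrix in every round, restarting from your presorted pool. Capillary membranes can carry extracellular matrix, so you may have more matrix binders than surface binders. Monolayers deposit matrix too, which lets both kinds beat anti-GFP. A late collagen pass would probably miss most of them, since collagen lacks most matrix antigens.

1. About a week ahead, grow cells to 90% confluence, then culture for 4–6 days with 500 kDa dextran sulfate. Test tolerance, since recipes range from 5% to far less.
2. Decellularize briefly with 0.5% Triton X-100 and 20 mM ammonium hydroxide, without enzymes. Rinse thoroughly and confirm that matrix remains.
3. Work at 4°C in PBS with 1% BSA. Block the matrix and a normal confluent monolayer for 30 minutes.
4. Add 8 × 10⁶ induced yeast per matrix well of a six-well plate, covering pool diversity tenfold. Rock gently for two hours.
5. Move the unbound yeast and two washes straight onto the cells. Rock for two hours and wash three times.
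6. Scrape into SD-CAA, plate dilutions, and regrow the rest. Scrape and plate the matrix-bound yeast for counting only.
7. Calculate recovered over applied for each substrate. Repeat until cell recovery is well above both matrix recovery and anti-GFP recovery.
8. Check single clones on both substrates, then as soluble nanobodies on live cells and brain sections. Sections alone can mislead because basement membrane binders also outline vessels.

Support for this comes from a single lamprey receptor library, with no comparison against collagen, although the cause should apply to nanobodies. You can check by putting your pool and anti-GFP on matrix side by side. If the pool is already at background, skip the subtraction.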